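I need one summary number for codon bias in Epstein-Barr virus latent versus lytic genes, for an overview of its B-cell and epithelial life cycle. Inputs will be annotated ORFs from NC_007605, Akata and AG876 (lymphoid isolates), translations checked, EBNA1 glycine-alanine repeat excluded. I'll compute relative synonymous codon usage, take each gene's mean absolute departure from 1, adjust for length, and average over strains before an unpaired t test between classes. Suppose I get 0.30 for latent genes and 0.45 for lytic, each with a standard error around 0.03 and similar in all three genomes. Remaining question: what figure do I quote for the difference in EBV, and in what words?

My first question is whether three lymphoid isolates can stand for a virus that also lives in epithelium. Codon usage is a property of the genome sequence, and the same virus moves between B cells and epithelial cells, changing which genes it expresses without recoding them. Epithelial isolates do carry sequence variants, but most genes differ between strains by around a percent or less, with greater divergence in some latent genes. Erasing a gap of 0.15 would require many coordinated synonymous changes across a gene class. These genomes already include type 1 and type 2 EBV, spanning the major divergence in EBNA2 and the EBNA3 genes, and they agree. I therefore don't expect tissue of origin to matter.

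I also wonder whether short or repetitive genes could distort the score, since both can inflate departures from equal codon use. Length has been adjusted for and the glycine-alanine repeat removed. Other latent repeats remain, notably in EBNA-LP, but these would tend to raise the latent score and narrow the gap, so they are unlikely to have created it.

The difference is 0.45 minus 0.30, or 0.15. Combining the two standard errors gives about 0.04, so t is about 3.5 and the 95% confidence interval is roughly 0.06 to 0.24. Averaging over strains first correctly keeps the gene as the unit. The score measures uneven codon use, including that due to GC content, so I would keep the wording descriptive.

I would quote 0.15 and write: "In EBV, lytic genes show stronger synonymous codon bias than latent genes, with a length-adjusted mean absolute departure of relative synonymous codon usage from 1 of 0.45 versus 0.30 (difference 0.15, approximate 95% confidence interval 0.06 to 0.24), consistently across three genomes."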